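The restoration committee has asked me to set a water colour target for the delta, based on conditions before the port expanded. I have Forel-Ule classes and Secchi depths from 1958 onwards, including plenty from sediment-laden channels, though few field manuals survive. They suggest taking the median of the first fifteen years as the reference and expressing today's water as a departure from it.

That target is meaningful only if the early observers could record brown. They may have had the Forel set (1-11) without the Ule set (12-21), in which case I could be prescribing a greenness the delta never had.

Before touching outliers, I will resolve any separate Ule numbering and blank out values outside 1-21. Then I will tabulate yearly maxima, blanks, 11s and classes of at least 12, both overall and for Secchi depths within roughly 2 m.

What matters most is whether each year's turbid samples include enough high classes. I expect their number multiplied by the fraction reaching 12 in comparable full-scale samples. If that predicts many and I find almost none, I will treat the year as capped, manual or no manual.

Capped periods must go entirely, since keeping their clear samples would also skew the reference. Because capping is only inferred, I will cross-check periods at matched station, season and transparency. If consistent Ule readings begin only after the expansion, I cannot supply this colour baseline and will propose a Secchi target, provided the depths were recorded finely enough.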